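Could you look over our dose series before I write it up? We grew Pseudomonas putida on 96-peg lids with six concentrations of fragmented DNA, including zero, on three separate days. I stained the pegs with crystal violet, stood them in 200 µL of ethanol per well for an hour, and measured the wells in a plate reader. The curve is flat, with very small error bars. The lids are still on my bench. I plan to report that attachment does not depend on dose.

A flat curve arises either when all pegs bind the same amount of dye or when some bind more but keep the extra through the ethanol soak. Added DNA can change how firmly the layer holds stain. Since the reader sees only what left the pegs, small error bars cannot separate these explanations.

Use those same lids to find out. Drain them, note any color against white paper, and lower them into fresh plates containing 200 µL of 10% (v/v) acetic acid per well. Include every dose, the zero control and pegs that look clean, and make sure the stained band is submerged. After an hour, read at 570 nm against acetic acid. If color persists, repeat for all pegs until readings approach the blank.

Plot both fractions against dose. Before adding them, convert each to dye mass with standards made in its own solvent at the same well volume. Report no meaningful change in staining only if the confidence intervals for differences in totals support that. If totals rise, check cell numbers separately, because DNA also binds the dye.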